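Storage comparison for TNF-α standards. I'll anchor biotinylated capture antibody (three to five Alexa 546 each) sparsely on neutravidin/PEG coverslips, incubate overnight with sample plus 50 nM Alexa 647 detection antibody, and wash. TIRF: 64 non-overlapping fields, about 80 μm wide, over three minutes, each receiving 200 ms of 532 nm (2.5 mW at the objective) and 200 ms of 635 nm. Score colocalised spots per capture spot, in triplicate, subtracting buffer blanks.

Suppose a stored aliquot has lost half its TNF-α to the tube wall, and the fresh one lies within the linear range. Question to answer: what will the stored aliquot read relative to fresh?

I'm counting the fraction of capture antibodies carrying a detected TNF-α molecule, so in the linear range that fraction should follow the concentration left in solution. I want to check whether anything between incubation and counting breaks that proportionality.

Could bleaching erase spots? Spreading 2.5 mW over a field about 80 μm wide gives roughly 40–50 W/cm². Alexa 546 typically lasts seconds or longer at that intensity, and each capture antibody has several dyes, so losing a whole spot in 200 ms should be rare. Each field is fresh, which means the dose doesn't accumulate over the three minutes. Any Alexa 647 loss should remove the same fraction from both samples and cancel in the ratio.

Could complexes dissociate after washing? With a typical antibody off-rate of roughly 0.0001–0.001 per second, I'd lose about 2–16% by the last field, and about half that on average. With the same timing for both samples, this also cancels. Even an extra minute's delay would shift the result by only a few percent.

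I also wonder about TNF-α being a trimer, since it can bind several detection antibodies or dissociate when dilute. Extra antibodies brighten a spot without adding to the count, and the 50 nM detection antibody stays in large excess in both samples. Substantial concentration-dependent dissociation would bend the standard curve, whereas I'm told this region is linear.

I expect the stored aliquot to read about 50% of fresh after blank subtraction, provided that the halved signal remains clear of the blank. The TNF-α stuck to the tube never reaches the coverslip, and the assay should report that loss faithfully.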